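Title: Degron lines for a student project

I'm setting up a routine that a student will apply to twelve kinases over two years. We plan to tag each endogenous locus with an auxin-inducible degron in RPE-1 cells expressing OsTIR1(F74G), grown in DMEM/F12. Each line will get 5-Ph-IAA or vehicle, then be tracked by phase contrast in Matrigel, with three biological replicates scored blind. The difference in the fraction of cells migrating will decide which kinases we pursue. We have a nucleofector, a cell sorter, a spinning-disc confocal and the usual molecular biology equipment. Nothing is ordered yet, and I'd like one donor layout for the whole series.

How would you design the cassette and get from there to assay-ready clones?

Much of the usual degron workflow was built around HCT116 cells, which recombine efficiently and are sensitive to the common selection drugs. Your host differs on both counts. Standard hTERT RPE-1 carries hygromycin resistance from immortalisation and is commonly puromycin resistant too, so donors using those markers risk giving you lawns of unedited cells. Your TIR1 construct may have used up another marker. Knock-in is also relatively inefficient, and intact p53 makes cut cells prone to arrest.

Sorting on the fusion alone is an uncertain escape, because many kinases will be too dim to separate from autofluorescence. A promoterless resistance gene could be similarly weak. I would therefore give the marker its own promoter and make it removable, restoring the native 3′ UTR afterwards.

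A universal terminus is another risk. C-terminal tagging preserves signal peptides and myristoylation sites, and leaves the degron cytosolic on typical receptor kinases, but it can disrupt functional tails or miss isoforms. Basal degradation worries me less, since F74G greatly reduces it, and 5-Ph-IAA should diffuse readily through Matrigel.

What matters most, though, is what the tag does before any ligand is added. Your decision rests on vehicle-treated cells having a working kinase. If a bulky fusion partly disables it, migration may already be low, and even perfect depletion could lower it no further. A real hit would look dispensable. A fluorescent protein adds that risk at twelve loci and contributes nothing to phase-contrast tracking, so I would omit it even for kinases bright enough to sort.

I would fuse only a linker, mAID and HA, at the C-terminus unless that end is known to be functional. Nucleofect with Cas9, select with removable neomycin and blasticidin markers if both are free, then excise them and sort single cells. Keep fully tagged clones that deplete on an HA immunoblot. Small tags are not always harmless, so require near-parental migration in Matrigel with vehicle before believing any negative result.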